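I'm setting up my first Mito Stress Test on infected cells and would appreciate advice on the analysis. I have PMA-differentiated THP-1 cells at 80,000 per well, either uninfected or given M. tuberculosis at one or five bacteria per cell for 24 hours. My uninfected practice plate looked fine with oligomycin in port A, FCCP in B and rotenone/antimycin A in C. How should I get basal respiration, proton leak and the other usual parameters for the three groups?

The most useful change is to leave FCCP out of half your wells. The default analysis assumes that the oxygen consumption rate (OCR) after port C represents a background present throughout the run. At five bacteria per cell, FCCP followed by the inhibitors can drive that rate upward, even past the starting OCR. Basal respiration and leak then come out too low or negative. An uninfected practice plate is unlikely to reveal this.

1. Allocate at least twelve wells to each group on the same plate. Six get your existing sequence, and six get vehicle in port B with everything else unchanged.
2. Wash off extracellular bacteria and assay the last wash for carryover. Bacterial respiration is usually the smaller worry.
3. Run the plate, normalize, and look at the traces. Each group's two halves should overlap until port B.
4. Take the lowest OCR after port C in each vehicle well and average within the group. Call this NM. You need three separate values, since infection can increase background without FCCP.
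5. Calculate **basal respiration = last baseline OCR − NM** and **proton leak = lowest oligomycin OCR − NM**. Leak should fall between zero and basal respiration.
6. Calculate ATP-linked respiration as last baseline minus lowest oligomycin OCR. It needs no correction.
7. In the FCCP wells, calculate maximal respiration twice, subtracting either the well's own final minimum or NM from the peak. The background during that peak is unknown, so report whether the choice alters your conclusion. Spare capacity is peak minus baseline and may also include extra non-mitochondrial consumption.

If both halves of a group finish at the same rate, the default calculation is fine for it. That is more likely in your uninfected and low-dose groups. If a plate with FCCP everywhere ever gives negative values, repeat it with vehicle wells instead of deleting them or setting them to zero.

The evidence is limited to human macrophages and supports the correction only for basal respiration and leak. NADPH oxidase is a suspected but unproven cause. Your paired wells will show how much it matters in your hands.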